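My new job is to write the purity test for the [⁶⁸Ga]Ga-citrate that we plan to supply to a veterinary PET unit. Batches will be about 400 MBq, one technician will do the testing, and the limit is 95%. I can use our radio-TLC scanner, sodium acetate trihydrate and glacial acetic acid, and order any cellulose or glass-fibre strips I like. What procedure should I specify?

The detector will tell me where activity sits, and I will be supplying its name. Whenever a mixture of related forms is spread along just one axis, two may coincide, and the anticipated one appears more abundant than it is. I think of reverse transcriptase assays, where a gel band supposedly shows the enzyme switching to a chosen template. Switches to spare copies of the original template can give the same length, and are counted too.

For me, the equivalent would be unlabelled gallium at the citrate position. Published paper methods are tempting, but on Whatman paper in aqueous acetate, free gallium can produce a peak at Rf 0.95 as well as at 0.2. Seeing the small slow peak, I'd believe I had caught all the impurity, and might send out a substandard batch.

I'll specify iTLC-SG, the silica-loaded glass fibre, developed for 8–10 cm in 100 mL water containing 1.36 g of the acetate and 0.58 mL of the acid. Free gallium should sit at about 0.1 and product at 0.9. Since the evidence across labs is mixed, we'll run eluate and product separately before testing batches, and accept the system only if no eluate activity reaches the product region. Purity will be product counts over total counts, corrected for background and decay. A companion iTLC-SG strip in acid-citrate-dextrose solution A will give colloid from its origin counts.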